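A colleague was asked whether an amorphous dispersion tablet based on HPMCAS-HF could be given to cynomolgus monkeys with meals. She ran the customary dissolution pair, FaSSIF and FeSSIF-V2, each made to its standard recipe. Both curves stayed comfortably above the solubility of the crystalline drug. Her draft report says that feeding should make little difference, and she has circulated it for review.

The conclusion outruns the data. Her fed medium represents only pH 5.8, whereas a fed monkey's intestine may approach 5.0. There this polymer stays largely undissolved, and trapped drug has hours to crystallize. She should run tablets and a crystalline control for five hours in otherwise identical media at pH 5.0, 5.5, 5.8 and 6.0, then examine the residues by X-ray diffraction. If only the dispersion collapses at 5.0–5.5, reaching roughly crystalline solubility and leaving crystals, the report should warn that meals may reduce and greatly delay exposure, pending confirmation in animals.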